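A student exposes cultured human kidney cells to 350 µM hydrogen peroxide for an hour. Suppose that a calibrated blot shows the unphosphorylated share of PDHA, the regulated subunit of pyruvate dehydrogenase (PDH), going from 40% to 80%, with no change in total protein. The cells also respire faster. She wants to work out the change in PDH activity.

Concluding that activity doubled probably gets even the direction wrong. Catalysis also requires the DLAT subunit, which peroxide inhibits by reversibly oxidizing three cysteines.

In a simplified model, activity = enzyme amount × unphosphorylated fraction × DLAT function. The treated-to-control ratio is therefore 2r, where r is the DLAT function retained. Whenever r is below one half, activity falls. Neither the blot nor respiration, which glutamine can raise, supplies r.

Since results differ between laboratories, measure the ratio yourself. Isolate mitochondria with phosphatase inhibitors and no reductants, then compare PDH rates per milligram of protein.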